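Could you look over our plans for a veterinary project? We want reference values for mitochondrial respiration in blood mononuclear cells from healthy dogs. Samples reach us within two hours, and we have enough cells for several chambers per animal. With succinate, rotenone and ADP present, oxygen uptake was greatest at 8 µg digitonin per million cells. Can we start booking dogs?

Validate that dose first. In human mononuclear cells, this titration has two phases and peaks at an excessive dose.

Try 2 through 6 µg per million cells in separate complete runs with saturating complex I and II substrates. Record respiration with ADP (P), then titrated FCCP (E), subtracting the rotenone/antimycin A residual. Look for high, matching rates. Underdosing hides some P, while overdosing pulls E below P and eventually lowers both.

Equality is a human benchmark, however. If canine E stays higher while P plateaus across doses, phosphorylation may be limiting, so don't force agreement.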